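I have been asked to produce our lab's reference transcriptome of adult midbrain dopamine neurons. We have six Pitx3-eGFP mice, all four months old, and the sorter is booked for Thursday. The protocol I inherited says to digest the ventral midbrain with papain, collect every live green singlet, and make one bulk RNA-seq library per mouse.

Green alone won't do. Pitx3 also labels neurons low in dopamine transporter (Dat), about half of them non-dopaminergic. Isolation can lift this group from a tenth of labelled cells to over half, and I can't remove them from bulk reads. I'll postpone and require both GFP and a Dat-Cre-driven red reporter, or sequence single cells and sum only Th/Slc18a2/Slc6a3 clusters per mouse. Evidence on the shift's size is thin, so I'll compare Dat-low fractions in sorted cells and age-matched sections, midline included. I'll also report that Th-positive, Dat-low subtypes were excluded.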